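When an analysis treats something uncertain as settled, its remaining estimates absorb the mistake. Contrast agent potency, for instance, is routinely fitted as one constant across concentrations. Certain peptide-linked agents become stronger at high concentration, probably by sticking together. The plot can still look linear while overstating what a dilute dose will do.

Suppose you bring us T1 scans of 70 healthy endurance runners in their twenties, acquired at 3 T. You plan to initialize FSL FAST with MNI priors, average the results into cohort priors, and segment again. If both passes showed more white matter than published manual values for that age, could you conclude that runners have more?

Both passes descend from one unchecked assumption, so they may agree through a common error. The MNI priors are the settled ingredient, like constant potency, and white matter volume absorbs their mismatch. As it happens, MNI initialization appears to inflate white matter, even in young adults. You could be crediting running with a software effect.

Standard priors can bias FAST from initialization alone, and cohort averaging passes some of that on. We advise segmenting without priors, warping the partial volume maps to a template for this decade, and averaging each tissue. Rerun with these priors at both initialization and final classification (`-A`, `-a`, `-P`). Before claiming a difference, put age-matched nonrunners through that same procedure.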